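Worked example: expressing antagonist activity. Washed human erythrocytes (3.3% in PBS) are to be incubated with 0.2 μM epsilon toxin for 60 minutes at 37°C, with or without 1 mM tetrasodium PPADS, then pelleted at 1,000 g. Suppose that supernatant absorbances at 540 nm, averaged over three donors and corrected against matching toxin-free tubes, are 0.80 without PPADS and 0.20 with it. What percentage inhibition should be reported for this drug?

Absorbance at 540 nm tracks released haemoglobin, and the matching toxin-free tubes remove both spontaneous lysis and the colour of PPADS.

Could the drug protect simply by opposing swelling osmotically? At 1 mM, a tetrasodium salt supplies at most about 5 mOsm/kg, less than 2% of the roughly 290 mOsm/kg in PBS. Osmotic protection generally takes tens of millimolar of a solute too large to cross the pores, so this addition is too small to explain a fourfold drop in lysis.

The corrected readings can therefore be compared directly:

Inhibition = 100 × (0.80 − 0.20)/0.80 = 75%.

Under these conditions, 1 mM PPADS inhibits toxin-induced haemolysis by **75%**.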